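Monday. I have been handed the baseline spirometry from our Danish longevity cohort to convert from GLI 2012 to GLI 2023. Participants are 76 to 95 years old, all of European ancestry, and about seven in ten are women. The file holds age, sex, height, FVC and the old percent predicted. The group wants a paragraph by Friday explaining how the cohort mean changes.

My first thought is that pooling with groups who have smaller lungs lowers the prediction, so scores rise. But that treats a refitted model as an average, and nothing keeps it between the old curves. Each ancestry group had one weight per sex regardless of age, leaving Europeans dominant among the oldest. That shifting mix could pass for slower aging, although refitting has not confirmed this explanation.

At average height, the 2023 FVC prediction overtakes the European one near 78 in women and 91 in men. Most of our women should be past that point, so our mean could well fall.

I will evaluate both equations for everyone and find the crossovers by sex and height, expecting earlier ones in tall people. Then I will multiply each old percentage by old prediction / new prediction and summarize by sex and age before averaging.

I will also run GLI 2012 Other, which preserves the old trajectory, and report both if conclusions differ. My paragraph must say that sparse data leave the better reference uncertain here.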